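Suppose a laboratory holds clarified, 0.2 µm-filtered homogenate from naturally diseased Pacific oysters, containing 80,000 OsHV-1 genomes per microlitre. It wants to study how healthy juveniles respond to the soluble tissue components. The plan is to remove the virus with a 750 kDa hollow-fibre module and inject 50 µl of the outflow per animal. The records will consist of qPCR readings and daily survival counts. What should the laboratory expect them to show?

Let C be the feed concentration, V the injected volume and p the ratio of permeate concentration to feed concentration. Each animal receives D = p × C × V genomes.

An argument from virion diameter sets p to zero. Real pores vary, however, and at 750 kDa p can be near 0.05, with infectious particles among what passes. The log reduction, log10(1/p), is then about 1.3, and D falls from 4 million to roughly 200,000.

Mortality does not scale in proportion to D. It levels off once nearly every susceptible oyster receives enough virus to develop lethal infection. Both doses can lie on that plateau, so very different qPCR readings can accompany similar survival curves.

It follows that p alone cannot identify a suitable membrane, and the permeate's infectivity must be measured. Substitute 500 kDa, determine D again, and compare survival after injecting permeate, feed or seawater. Reduce the cutoff if the permeate still kills. This check is necessary because few data support 500 kDa, particularly for undepleted homogenate. Weaker feeds, resistant oysters or bath exposure may fall below the plateau, where dose matters more.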